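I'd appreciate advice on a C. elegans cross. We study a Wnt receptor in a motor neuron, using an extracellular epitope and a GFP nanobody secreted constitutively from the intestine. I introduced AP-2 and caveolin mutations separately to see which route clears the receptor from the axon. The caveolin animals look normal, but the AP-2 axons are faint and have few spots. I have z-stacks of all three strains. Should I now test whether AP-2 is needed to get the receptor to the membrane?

A constantly supplied nanobody marks receptor that has ever reached the surface, for as long as the label stays fluorescent. Endosomes can hold most of that signal despite quenching and degradation. Your faint axons may therefore be showing the uptake defect you were looking for.

1. Begin with wild type, because the interpretation depends on which pool dominates. Compare integrated GFP in spots with diffuse GFP, and check the spots against RAB-7 and AP-2. Photobleach directly tagged receptor, expecting mobile surface receptor to recover and isolated vesicles to recover poorly.
2. Quantify total GFP and spots per micron in each strain. If internal signal dominates and both decline, favor reduced endocytosis.
3. Shift temperature-sensitive dynamin animals alongside controls and count spots by region. Disappearance supports an endocytic origin. Persistence is inconclusive, so verify the block and rely on the markers.
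4. Add a cytoplasmic red tag at the endogenous locus to assess expression, distribution and trapping in the soma. Confirm that the mutant intestine still secretes nanobody.

The precedent for dimming is limited to one receptor and neuron type, so these checks matter. Pursue a delivery defect if they point there.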